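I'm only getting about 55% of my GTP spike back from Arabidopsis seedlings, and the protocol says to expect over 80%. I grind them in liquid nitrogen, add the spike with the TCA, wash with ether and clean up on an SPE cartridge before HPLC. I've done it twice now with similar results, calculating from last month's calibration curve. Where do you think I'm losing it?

The SPE step is my first suspect, but check the calibration before changing it, because a month-old curve can make good recovery look poor. Inject a fresh standard and your actual spike solution, diluted to the level expected for 100% recovery. Check the stock by UV too (13,700 per molar per cm at 253 nm, pH 7). If the spike itself reads low, recalculate and you may be finished.

Otherwise, split one unspiked extract and spike portions just before and just after SPE. Run these alongside an unspiked portion, to subtract endogenous GTP, and a sample spiked with the TCA as usual. Low recovery from the post-SPE spike points to measurement or any later drying step. A drop between the two SPE spikes implicates the cartridge, and loss only from the original spike implicates extraction.

On the cartridge, GTP can either break through or stay bound. Assuming it's weak anion exchange, leftover TCA and salts compete for binding, so dilute the extract, load slowly at about pH 4.5 and try half as much. Triphosphates also elute reluctantly, so collect a second and third elution with fresh eluent. Keep the flow-through and washes, and analyse those too.

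If the loss is earlier, look for increased GDP and GMP, which indicate hydrolysis. Add ice-cold TCA before the powder thaws, keep everything cold, and move promptly through the ether washes, since both surviving phosphatases and prolonged acid exposure consume GTP. With no rise in breakdown products, suspect liquid left behind in the pellet or at the ether interface. Re-extract the pellet once, and correct for the volume you actually carry forward.

Make the spike at least as large as the endogenous GTP, or subtraction error can dominate. If recovery stays near 55% but is consistent across spike levels, you can still quantify using matrix standards taken through the whole procedure, reporting the recovery alongside.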